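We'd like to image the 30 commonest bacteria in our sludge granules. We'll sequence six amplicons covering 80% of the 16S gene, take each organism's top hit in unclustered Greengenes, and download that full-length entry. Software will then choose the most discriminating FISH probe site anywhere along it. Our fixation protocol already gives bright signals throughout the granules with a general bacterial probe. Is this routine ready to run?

Poor probe penetration would be most people's concern, but your general probe gives good reassurance there.

I would look at the download, where a match to part of a record is used to fill in the remainder. When an archive holds many close variants, several can agree on everything measured and disagree elsewhere. The search still puts one first, and its unmeasured details then get treated as data.

In your case, the filled-in remainder is a fifth of the gene. Software hunting for distinctive sites may well choose a spot where the top hit differs from its equally good rivals. If your organism is one of those rivals, the probe could bind weakly, and you might decide that an abundant bacterium is scarce in the granule.

High coverage protects you less than you'd think. Six error-free regions uniquely identify only about 40% of unclustered Greengenes entries, against about 20% for V4. They shrink the tied groups a great deal, but most entries still have a partner. Your 30 aren't a random sample, so check them individually.

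Before ordering, extract the bases your reads cover from the whole database, and group entries that are identical across all six regions. Retrieve the full group for each hit, and design against that group, choosing sites within the bases you actually sequenced. If a probe must lie elsewhere, confirm the site by full-length sequencing first.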